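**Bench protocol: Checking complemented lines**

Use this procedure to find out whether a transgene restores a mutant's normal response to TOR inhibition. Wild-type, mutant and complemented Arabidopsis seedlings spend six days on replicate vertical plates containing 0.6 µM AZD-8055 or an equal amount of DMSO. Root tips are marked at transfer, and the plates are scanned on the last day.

Most people would simply compare total new growth, and that is right here.

1. Confirm the compound. Totals mislead when inhibition wears off, as it can within two days with poorly soluble rapamycin. AZD-8055 keeps acting, so daily marks are unnecessary.
2. Trace from the transfer mark to the final tip, because the whole interval reflects the drug.
3. Divide each line's treated mean by its own DMSO mean to allow for differences in vigour.
4. Test the line-by-treatment interaction on log growth, accounting for plate, because rescue concerns the proportional response.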